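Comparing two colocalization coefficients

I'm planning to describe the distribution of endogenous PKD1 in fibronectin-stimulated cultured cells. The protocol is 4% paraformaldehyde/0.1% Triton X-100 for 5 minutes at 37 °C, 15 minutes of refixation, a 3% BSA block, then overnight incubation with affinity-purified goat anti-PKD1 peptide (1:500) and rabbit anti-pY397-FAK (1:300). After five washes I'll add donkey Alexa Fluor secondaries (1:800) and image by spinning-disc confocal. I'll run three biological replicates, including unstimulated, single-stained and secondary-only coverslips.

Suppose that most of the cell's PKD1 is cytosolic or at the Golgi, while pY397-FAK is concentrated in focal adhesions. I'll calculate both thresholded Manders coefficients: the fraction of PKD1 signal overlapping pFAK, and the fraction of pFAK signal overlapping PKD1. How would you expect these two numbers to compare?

I start with the denominators. Both coefficients use the same overlapping pixels, but one divides by all the PKD1 signal, spread through the cytosol and Golgi, and the other by pFAK signal confined to small adhesions. I then ask whether any reagent could undo that asymmetry.

The Triton is present while the formaldehyde is still crosslinking, so it can extract soluble PKD1 as well as admit antibodies. That would enrich the anchored pool and inflate the fraction of PKD1 at adhesions. To reverse the comparison, though, it would have to strip away most of the cytosolic and Golgi signal. With 4% fixative acting from the start, I expect only partial loss. A coverslip fixed before permeabilization would show how much.

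The BSA can carry bovine IgG, which anti-goat secondaries recognize. This would add haze to the PKD1 channel, but the secondary-only coverslips would reveal it, and IgG-free BSA avoids it. Diffuse haze would also tend to widen the expected gap.

The goat antibody might also recognize an adhesion protein, which neither affinity purification nor these controls exclude. That would raise both coefficients, but adhesions would have to dominate the PKD1 channel to overturn their order. I see no particular reason to expect that. PKD1 depletion would matter for claiming specific recruitment, but this prediction hardly depends on it.

I therefore expect the fraction of pFAK overlapping PKD1 to be clearly higher than the fraction of PKD1 overlapping pFAK. The latter should be small. The former could be high if the threshold includes peripheral cytosolic PKD1, while a threshold retaining only the bright Golgi could push both toward zero. I wouldn't read the higher value as enrichment at adhesions, since cytosolic PKD1 overlying them is enough to produce it.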